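CD11b, a surface protein used to pick out the brain's microglia, drops sharply in a subset of them when they develop without the actin regulator Arp2/3. Nobody knows why. Selecting only bright cells risks excluding the most changed, so tissue is checked with an independent marker.

Cultured cells fused by a fluorescent reporter virus can also vanish from a count. They lose their glow as they die, though some stay attached as clumps of nuclei, and so the furthest advanced infections get scored as no infection.

Both counts rely on a signal that fails in the most affected cells.

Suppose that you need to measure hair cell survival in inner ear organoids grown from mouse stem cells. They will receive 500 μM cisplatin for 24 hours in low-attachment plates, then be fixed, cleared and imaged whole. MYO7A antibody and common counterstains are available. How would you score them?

Match the parts first.

| | Microglia | Infected culture | Organoid |
|---|---|---|---|
| Disturbance | Arp2/3 loss | Virus | Cisplatin |
| Vulnerable signal | CD11b | Fluorescence | MYO7A |
| Possible error | Cells excluded | Infection understated | Death overstated |

In neonatal mouse cochlear explants, this exposure all but abolishes MYO7A staining in intact hair cells, probably by inhibiting protein synthesis. A day without drug brings nearly all of it back. Organoids may do the same, but that needs testing.

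Prefer structure to a second protein marker, which might also fade. Using phalloidin and a nuclear dye, count bundles or cuticular plates paired with intact nuclei. Confirm that this agrees with MYO7A counts in untreated organoids, since immature bundles can be hard to see. Then compare both counts after treatment and after a 24-hour washout, taking survival from the structural one.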